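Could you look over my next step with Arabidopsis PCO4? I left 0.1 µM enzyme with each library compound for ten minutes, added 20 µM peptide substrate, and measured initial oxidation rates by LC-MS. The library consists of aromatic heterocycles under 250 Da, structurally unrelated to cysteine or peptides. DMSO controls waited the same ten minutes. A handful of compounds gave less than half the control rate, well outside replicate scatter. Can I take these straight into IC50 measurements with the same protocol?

Yes, keep your protocol. The wait before substrate becomes a concern when PCO4 spends it with an unreactive mimic of its peptide substrate. Such mimics can raise the subsequent rate several-fold and disguise inhibition, so they are screened by adding them together with substrate. Your compounds are small molecules with no resemblance to the substrate, and preincubation is a sensible way to let any slow binders act.

Make fresh stocks and prepare about ten threefold dilutions of each hit, holding DMSO constant. Incubate with enzyme for ten minutes, start with 20 µM substrate, and take slopes from the linear part of each time course. Divide each slope by that of the DMSO control held for the same time, then fit relative rate against log concentration with a four-parameter logistic curve. Repeat with independent dilutions.

Make the ordinary checks for precipitation, interference with the product signal and chelation of the assay's iron. Report the incubation time and substrate concentration beside each IC50, since the value can depend on both.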